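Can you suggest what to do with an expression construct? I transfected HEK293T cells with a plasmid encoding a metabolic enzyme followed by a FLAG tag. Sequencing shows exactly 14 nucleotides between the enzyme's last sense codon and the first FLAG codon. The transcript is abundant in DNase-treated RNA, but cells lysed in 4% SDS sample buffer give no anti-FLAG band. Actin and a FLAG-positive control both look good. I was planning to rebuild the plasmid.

A western detects only what the lysis buffer recovers, and even SDS can leave a target underreported. That justifies trying 300 mM NaCl when an abundant transcript encodes the epitope but gives no band. Your 14-nucleotide linker, however, is not a multiple of three. FLAG is out of frame, so no extraction could yield a tagged enzyme. Rebuild the plasmid as planned, with a 15-nucleotide linker containing no in-frame stop codon. Sequence the junction, transfect again, and blot using your ordinary sample buffer.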